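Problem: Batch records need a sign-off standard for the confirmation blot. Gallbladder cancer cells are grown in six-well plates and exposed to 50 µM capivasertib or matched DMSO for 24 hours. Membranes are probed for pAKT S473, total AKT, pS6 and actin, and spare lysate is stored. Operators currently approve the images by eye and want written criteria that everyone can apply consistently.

The usual standard demands a phosphorylation change with constant total AKT, which can reject properly treated cells. Extended ATP-competitive inhibition can reduce AKT protein, as 25–50 µM capivasertib can in gallbladder cells by 24 hours.

Write this instead: "Approve when lanes are evenly loaded and pS6/actin is below matched DMSO, with pPRAS40 or pGSK3β confirming inhibition. Total AKT may be reduced or unchanged."

Use the spare lysate for that confirmation. Normalize every band to actin, then divide by its normalized DMSO value. Do not score pAKT/total AKT alone, since AKT loss raises it automatically.

Derive cutoffs from about three independent pilot treatments and the variability of DMSO replicates, and settle them before measuring phenotypes. Treated pilots should pass, whereas DMSO pairs should fail. Take the expected pAKT direction from the same pilots. An increase is typical of capivasertib, but this drug class sometimes produces a decrease.

Monitor viability in parallel. If actin fades along with everything else, investigate loading, proteolysis or cell death before signing off.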